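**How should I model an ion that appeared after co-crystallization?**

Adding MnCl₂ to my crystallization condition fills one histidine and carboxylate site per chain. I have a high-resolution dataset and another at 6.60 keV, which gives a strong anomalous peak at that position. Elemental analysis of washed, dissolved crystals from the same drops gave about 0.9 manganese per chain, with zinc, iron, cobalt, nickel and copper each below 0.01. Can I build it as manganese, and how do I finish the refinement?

Yes, build it as manganese. A site like this can be misassigned when the crystals also contain a tighter-binding metal, usually stray zinc, which shares the position while manganese still gives a convincing signal. That requires enough of the competitor to fill a meaningful fraction of the sites. Your analysis of the crystals themselves puts each plausible competitor below one atom per hundred chains, so you do not need data at their edges. The analysis identifies the metal, and your anomalous peak locates it.

1. Overlay the anomalous difference map on the ordinary difference map, and place Mn²⁺ where the peaks coincide. Smaller anomalous peaks on sulfur atoms or ordered chloride ions are normal at this energy.
2. Fit the coordinating side chains, checking that each histidine presents a nitrogen to the ion. Add coordinating waters wherever the density supports them.
3. Refine against the high-resolution dataset with suitable metal restraints. If you keep Friedel mates separate, supply the scattering factors for that dataset's energy.
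4. Compare the ion's B-factor with those of its ligand atoms. If it is much higher, or negative difference density appears, refine the occupancy. Occupancy and B-factor are correlated, so quote the result as approximate.
5. Inspect the geometry. Mn²⁺ is commonly six-coordinate, with distances of roughly 2.1 to 2.3 Å to oxygen and nitrogen. An apparent vacancy at an exposed site may simply be a poorly ordered water.
6. Calculate an omit map for your figure, and check that the final difference map has no substantial features around the ion.
7. Deposit the site as manganese, reporting the salt concentration, the collection energies, the anomalous peak and the elemental analysis.

Describe it as the ion bound under your crystallization conditions. Which metal the protein uses in the cell is a separate question.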